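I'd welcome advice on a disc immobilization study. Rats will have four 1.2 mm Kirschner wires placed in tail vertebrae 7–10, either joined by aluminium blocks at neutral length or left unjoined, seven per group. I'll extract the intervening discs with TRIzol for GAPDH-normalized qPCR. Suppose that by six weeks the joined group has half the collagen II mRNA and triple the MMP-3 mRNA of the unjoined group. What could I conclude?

Let's start with what the comparison isolates. Both groups have wires, so we have matched the surgery and bone injury, and joining them at neutral length adds restraint without deliberate compression.

Now we turn to the extraction. TRIzol was developed for cells and soft, cellular tissues, and it relies on easy disruption, plentiful RNA and little else that precipitates with it. A disc is tough, sparsely populated and rich in proteoglycans, which can follow the RNA and inhibit enzymes. We should expect modest yields and benefit from frozen pulverization and a column cleanup. Could contamination create our result, though? General loss or inhibition affects target and reference together and largely cancels. We would need a group-specific bias that pushes two targets in opposite directions, which is unlikely if a dilution series amplifies normally.

Next we have GAPDH, which we assume stays constant. Disc cells are hypoxic and glycolytic, so immobilization could shift it. If it doubled, the collagen II fall would vanish, but MMP-3 would really be up sixfold. If it fell to a third, the MMP-3 rise would vanish, but collagen II would be down sixfold. When we divide one target by the other, GAPDH drops out and a sixfold shift remains. A smaller drift is more likely, and a second reference gene would firm up the individual figures.

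So we can conclude that six weeks of immobilization, relative to wires alone, shifts disc gene expression away from matrix synthesis and towards breakdown, with about half the collagen II and triple the MMP-3 message. With each rat as one observation, that is a sound result consistent with early degenerative remodelling. It describes whole-disc mRNA, so we would need histology or protein measurements to say that matrix has actually been lost, or in which region.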